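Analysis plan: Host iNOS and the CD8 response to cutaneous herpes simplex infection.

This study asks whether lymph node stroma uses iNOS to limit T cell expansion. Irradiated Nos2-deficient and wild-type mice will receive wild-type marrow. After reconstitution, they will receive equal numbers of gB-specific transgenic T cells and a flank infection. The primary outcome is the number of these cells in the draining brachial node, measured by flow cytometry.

Interpretation of the primary outcome will depend on a prior check of node swelling. Irradiated deficient hosts may fail to trap lymphocytes despite normal trapping in intact knockouts, so a direct comparison could give the wrong sign. Support for this defect is sparse, and we will assess it directly.

Both chimera types and both unirradiated genotypes will have infected and uninfected arms. A pilot will set the harvest before effector exit, with blood and spleen sampled later.

For each group, swelling equals infected geometric mean cellularity divided by uninfected geometric mean cellularity. We will repeat this for bystander lymphocytes, and compare groups through the group-by-infection interaction on log counts, with confidence intervals. Wide intervals will not establish comparability.

If trapping is comparable, an increase in specific cells shared by deficient hosts and intact knockouts will support suppression by radioresistant cells, including possibly leukocytes.

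If a chimera's ratio is near one while controls swell, the stromal contribution will be declared unresolved. Frequencies will not be substituted, and we will consider conditional deletion without irradiation.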